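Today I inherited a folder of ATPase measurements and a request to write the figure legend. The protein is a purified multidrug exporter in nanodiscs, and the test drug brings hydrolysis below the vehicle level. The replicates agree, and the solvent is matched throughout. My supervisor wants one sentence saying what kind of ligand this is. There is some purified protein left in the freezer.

Writing "the drug is an inhibitor" could mislabel something the pump carries. All I know is that the loaded cycle is slower than the empty one in these discs. Roughly, v = (1 − f) × v_empty + f × v_loaded, with f the share cycling with drug. In a membrane where empty cycling is slow, the same drug might stimulate.

Topotecan behaves this way with ABCG2. It is transported and speeds hydrolysis in liposomes, yet reduces it in nanodiscs, probably by making closure harder. The smaller estrone-3-sulfate increases it in both, so those discs do have room to go faster. That is a slim precedent, and I cannot settle my case from molecular size.

I will use the remaining protein for new discs and proteoliposomes, then titrate the drug in each beside vehicle, a known stimulator and a known inhibitor. I will compare absolute rates as well as ratios. Classification must wait for ATP-dependent uptake of the drug itself. For now, my legend will say, "The drug lowers ATP hydrolysis in nanodiscs."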